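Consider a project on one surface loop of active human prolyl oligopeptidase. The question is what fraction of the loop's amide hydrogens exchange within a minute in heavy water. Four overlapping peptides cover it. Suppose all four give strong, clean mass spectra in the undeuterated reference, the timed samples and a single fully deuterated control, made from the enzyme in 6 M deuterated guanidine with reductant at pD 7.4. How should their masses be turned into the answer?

This enzyme loses certain proline- and alanine-containing peptides in near-neutral 6 M guanidine, for reasons that remain unsettled. That becomes a problem when a peptide you need is missing from the control, and it is why controls with and without an active-site inhibitor are compared. Here, all four required peptides are present and clean. Following the label through the experiment shows why that is enough.

Start with one peptide whose undeuterated centroid mass is m0. Let it have N measurable amide sites, let f be the buffer's deuterium fraction, and let d be the mass added when deuterium replaces hydrogen. If a fraction x of those sites exchanges in one minute, the peptide gains xNfd.

Some label is then lost during digestion and chromatography. If the peptide retains an average fraction r, its measured mass m satisfies

m − m0 = xNfdr.

In the control, exchange is complete, so x equals one. With the same deuterium fraction, quench and analysis, the retention is approximately the same, giving

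mFD − m0 = Nfdr.

Dividing the first equation by the second leaves

x = (m − m0)/(mFD − m0).

Every mass in this expression belongs to the same peptide. Nothing about the recovery of any other peptide enters it. Whether material elsewhere in the protein disappears through self-cleavage, aggregation or a change in pepsin digestion, the loop still has all the measurements it needs. An inhibited tube would have no missing value to supply for this question.

Go ahead with the ordinary control. Measure the three centroid masses for each loop peptide, calculate the ratio and multiply by 100. Report the four percentages with the stretches of the loop that they cover.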